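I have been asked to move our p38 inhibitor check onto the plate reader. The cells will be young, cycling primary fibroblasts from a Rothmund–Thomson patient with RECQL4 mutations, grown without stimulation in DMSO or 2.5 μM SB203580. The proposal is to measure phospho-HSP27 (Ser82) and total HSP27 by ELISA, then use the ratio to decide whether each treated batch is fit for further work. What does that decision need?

It needs a different marker. In these cells, this dose leaves phospho-HSP27 unchanged even while it removes the activated form of MK2, the kinase between p38 and HSP27. An ELISA measures the same phosphorylation as a blot, so a perfectly accurate plate could have me rejecting good batches.

I'll refresh the drug daily and reserve lysate from both conditions for a total MK2 blot. The DMSO sample must give a doublet, or I can't interpret the test. Isoforms can also give two bands, so I'll verify that the upper one strengthens after anisomycin (30 μM, 45 minutes) and disappears when I treat lysate with phosphatase.

If SB203580 removes that band and spares the lower one, the drug is acting, although I can't call the inhibition complete. If the band survives, I'll look at the stock and the feeding schedule.

Adding more drug to move the ELISA ratio would risk inhibiting other kinases, including JNK. I'll stay at 2.5 μM and pass batches on the MK2 blot.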